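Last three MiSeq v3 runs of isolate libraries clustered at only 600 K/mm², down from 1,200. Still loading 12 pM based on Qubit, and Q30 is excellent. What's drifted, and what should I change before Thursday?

Most likely you're loading fewer clusterable, single-stranded molecules than you calculate, and my first suspect for three low runs is old NaOH. Excellent Q30 is expected at low density and makes an instrument fault less likely.

NaOH absorbs carbon dioxide and gradually denatures less effectively. Use a new stock, check that it is above pH 12.5, and make 0.2 N on the day. Mix 5 µl with 5 µl of 4 nM pool, leave for five minutes at room temperature, and add 990 µl of chilled HT1 to give 20 pM. Then 360 µl plus 240 µl of HT1 gives 12 pM. Don't add extra NaOH, since more than about 1 mM in the final load inhibits hybridisation.

The next suspect is quantification. Qubit counts all double-stranded DNA, with or without adapters, so a poorer prep or deteriorating standards can mislead you. Run a library qPCR on Thursday's pool, a recent poor pool and, if you have one, a pool that clustered well. If the qPCR to Qubit ratio has halved, load by qPCR and check what changed in the prep.

Fragment size may also have crept up after a change in beads or DNA input. Run the same pools on a TapeStation or Bioanalyzer and recalculate molarity. Assuming 500 bp for a 1,000 bp library halves your loading, and long fragments cluster less efficiently too.

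For a quick clue today, check the percentage of PhiX aligned in those runs, if you spiked it in. If it has roughly doubled, the library is underperforming relative to PhiX. If it is unchanged and both were denatured with the same NaOH, suspect denaturation or something else they share.

For Thursday, use fresh NaOH and load 12 pM by size-corrected qPCR. Don't double the loading as well, or you could overcluster. If everything checks out, try 15 to 16 pM and send Illumina the run summaries and reagent lot numbers.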